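When an ultrasmall nanoparticle is modified or reprocessed for radiotherapy, it is unsafe to reuse the parent's injection-to-irradiation interval just because dynamic light scattering (DLS) size, isoelectric point and HPLC retention still match. In tumor-bearing mice, a metal-exchanged polysiloxane particle can match on all three yet circulate longer, accumulate more in liver and stay in tumor for a day, while its parent washes out within hours.

Measure a new time course, which reveals altered kinetics whatever their cause. Inject parent and derivative intravenously at the same mass dose. Collect blood, tumor and major organs at 1, 4 and 24 hours and 7 days, using three mice per formulation per time point, plus uninjected controls. Weigh the samples, microwave-digest them in 69% nitric acid and quantify the particle's metals by ICP-MS.

Heavy elements amplify radiation dose in any irradiated tissue containing them, so for a particle that stays in tumor, irradiate once blood has cleared while tumor levels remain high, with 24 hours as a starting value. This is a workable rule, though its advantage over earlier irradiation is unknown. For a particle that leaves tumor quickly, irradiate at peak tumor uptake, with 30 minutes as a starting value.

Check size by Taylor dispersion analysis as well, running fresh particles at 1 g/L in 10 mM Tris, 125 mM NaCl, pH 7.4. It can reveal a 1–2 nm increase that DLS misses, although this rests on a comparison with a historical parent value. Glomerular filtration falls steeply around 6–8 nm, so loss of smaller particles during processing is a possible explanation for slower clearance. Altered protein binding or slower breakdown in blood could also explain it, and sizing in buffer could miss both, so it cannot replace the time course.

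For a quick check in a different system, inject about three mice per formulation and measure blood metal shortly afterward and at 1, 4 and 24 hours. If the curves differ, map tumor and nearby tissue levels before choosing an interval; if they match, confirm tumor uptake at the parent's interval before reusing it.

The mismatch is established for acid-treated, bismuth-exchanged AGuIX (30Gd/70Bi) at 300 mg/kg in nude mice with subcutaneous A549 tumors, where both parent and derivative still clear mainly through the kidneys. Other compositions, batches, doses, tumor sites and species are untested, so treat their kinetics as unknown until measured. By default, give each reprocessed formulation its own blood and tumor time course, and set the irradiation interval from that.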